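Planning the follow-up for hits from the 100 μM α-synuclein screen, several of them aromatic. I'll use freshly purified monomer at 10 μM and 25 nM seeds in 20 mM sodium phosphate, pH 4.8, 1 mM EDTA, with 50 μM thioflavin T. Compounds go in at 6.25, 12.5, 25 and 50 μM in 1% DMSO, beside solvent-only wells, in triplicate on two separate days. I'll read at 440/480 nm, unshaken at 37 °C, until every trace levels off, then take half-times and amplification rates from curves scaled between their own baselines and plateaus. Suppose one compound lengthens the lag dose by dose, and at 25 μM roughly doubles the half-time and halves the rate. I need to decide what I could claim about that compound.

I'm relying on a dye method established for amyloid in clear buffer, where fluorescence tracks fibril mass. Aromatic compounds could absorb the light, quench thioflavin T or displace it, so does that proportionality survive here? Mostly those effects multiply the signal by a constant, which disappears when each completed curve is scaled to its own plateau. To double the half-time, interference would have to change greatly during the run, selectively hiding early fibrils. With compound and dye far exceeding early fibril binding sites, that seems unlikely, provided the plateaus remain well above noise.

The kinetic analysis also assumes that seeds, rather than chance nucleation, start the reaction. Fresh monomer with 25 nM seeds, unshaken at pH 4.8, suits that assumption, with amplification dominated by secondary nucleation. However, the rate combines nucleation and elongation, and at 25 μM there is enough compound to act on monomer as well as fibrils, so I can't assign a target.

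I would claim that the compound dose-dependently slows seeded α-synuclein aggregation under these conditions, roughly halving the amplification rate at 25 μM. Dye interference is an unlikely explanation for that delay. To claim specific inhibition of secondary nucleation, I would add a heavily seeded assay showing that elongation is spared.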